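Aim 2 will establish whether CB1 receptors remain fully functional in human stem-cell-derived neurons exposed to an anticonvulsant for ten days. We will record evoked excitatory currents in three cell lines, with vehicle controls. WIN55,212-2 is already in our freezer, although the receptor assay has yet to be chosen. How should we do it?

Review: You hope to show that nothing is lost, so your assay must be able to register a partial loss. Extreme conditions often can't. Cold detergent leaves proteins in membrane rafts whether they are weakly or firmly attached, and it takes some warming to distinguish them.

Your freezer stock could likewise make an impaired receptor look healthy. In hippocampal cultures, high-efficacy WIN can give an unchanged curve and EC50 despite CB1 dysfunction that almost eliminates endocannabinoid signaling, probably owing to spare receptors. The literature is divided, so check whether your neurons behave this way.

Specify curves for endogenous 2-AG (initially 0.1–10 µM) and the partial agonist THC (0.01–1 µM), at 0.1 Hz. Keep WIN for comparison, and make your claim depend on preserved 2-AG and THC responses.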